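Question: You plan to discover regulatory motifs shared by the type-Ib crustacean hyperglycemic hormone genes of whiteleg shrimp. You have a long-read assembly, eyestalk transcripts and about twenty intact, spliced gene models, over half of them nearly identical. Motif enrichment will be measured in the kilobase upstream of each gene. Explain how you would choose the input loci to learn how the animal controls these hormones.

Model answer: A block of almost identical genes may not represent separate additions to a family. If a longer stretch of DNA has spread through the genome, any gene within it is recorded once for every copy.

Here the stretch could be an integrated nimavirus, which carries a gene of this type. Its repeated upstream sequence would dominate the enrichment, and viral motifs would be reported as shrimp endocrine control elements.

Intact, spliced models can still be a single viral gene in many copies, so I would first establish what surrounds them. I would align their flanks, compare them with endogenous virus sequences, and map the full element to the assembly, choosing the cutoff from the identity distribution. Dividing nonoverlapping matched length by element length estimates its copy number, for comparison with the near-identical group. After checking each locus for overlap, I would set aside viral copies and unresolved fragments, remove redundant alleles, and submit the remaining upstream regions.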